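How neutral is your baseline? A fungal strain with its only copy of a gene under a repressible promoter can be impaired before any repressor is added. Using that strain as the normal state makes the gene seem less important than it is.

Similarly, RNAs without introns are used as background when pulling down a protein complex deposited by splicing. Parts of the complex also bind them weakly, so enrichment comes out too low. Both references carry a share of the effect.

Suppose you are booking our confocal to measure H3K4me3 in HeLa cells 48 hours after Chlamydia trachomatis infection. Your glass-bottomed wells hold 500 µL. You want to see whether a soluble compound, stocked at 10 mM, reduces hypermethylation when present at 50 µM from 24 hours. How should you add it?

Whatever delivery you choose also acts on your controls, and if it imitates the compound, it hides part of the effect. Replacing the medium would be your promoter swap: that change alone, at 24 hours, partly suppresses hypermethylation at 48. Refed vehicle wells would still be a fair comparator, unlike the intronless RNAs, but would understate the infection's effect.

We recommend taking about 100 µL from each well, mixing in 2.5 µL of stock or solvent, and returning it. Bring us compound, vehicle, untouched and fresh-medium-only wells, infected and mock-infected, in triplicate. If you must replace the medium, refresh compound and vehicle alike and keep the untouched wells.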